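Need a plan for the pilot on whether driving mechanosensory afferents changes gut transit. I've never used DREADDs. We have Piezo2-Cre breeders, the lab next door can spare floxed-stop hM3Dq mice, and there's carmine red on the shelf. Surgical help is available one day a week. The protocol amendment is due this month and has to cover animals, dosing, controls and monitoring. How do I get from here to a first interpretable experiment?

I would inject a Cre-dependent virus into your Piezo2-Cre mice and pass on the cross. The cross puts hM3Dq throughout the Piezo2 lineage, including airway afferents, proprioceptors and enterochromaffin cells, which would confound transit. In females of that cross, CNO doses that males tolerate can cause fatal breathing difficulty, and neither lower doses nor intrathecal CNO offers an established safe, effective window.

Use AAVrg-hSyn-DIO-hM3Dq-mCherry at around 10^13 genomes per mL, with three or four 1 µL injections into the distal colon wall, and allow two months. Start with three or four mice to confirm labeling in thoracolumbar and lumbosacral DRG, also checking nodose ganglia, upper thoracic DRG and gut wall. Then run eight hM3Dq and eight mCherry-only mice, balanced by sex and mixed across surgery days. Examine the sexes separately, since activating these afferents may sensitize the colon mainly in males. Whether transit differs too is uncertain, and four per sex will only guide a larger experiment. At four to six surgeries weekly, allow about six months overall. Intrathecal AAV9 is the fallback for sparse labeling, although it loses gut specificity and could reach airway afferents.

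Give every mouse CNO and vehicle in counterbalanced order, at least three days apart, with the observer blinded. Establish tolerability in each sex, one animal at a time, from 0.1 mg/kg i.p., stepping toward 2 mg/kg. Water-soluble CNO dihydrochloride avoids DMSO.

Fifteen minutes after dosing, gavage 150 µL of 6% carmine in 0.5% methylcellulose. House mice singly on white paper and check every ten minutes for the first red pellet, typically at two to four hours. Practice on untreated mice now, always at the same hour. Add 3 mm bead expulsion on separate days, because a distal colonic effect can disappear in whole-gut transit. Loperamide at 5 mg/kg makes a useful positive control for slowing.

In the amendment, request about 24 mice including practice and losses, and cover both injection routes, AAV biosafety, analgesia, repeat dosing, both assays and temporary single housing. Include deschloroclozapine at 0.01 to 0.1 mg/kg as an alternative to save a second amendment. Specify daily postoperative checks, continuous observation for an hour after first doses, and checks until recovery. Agree endpoints with your vet, including labored breathing, persistent pain, abdominal distension and 15% weight loss.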